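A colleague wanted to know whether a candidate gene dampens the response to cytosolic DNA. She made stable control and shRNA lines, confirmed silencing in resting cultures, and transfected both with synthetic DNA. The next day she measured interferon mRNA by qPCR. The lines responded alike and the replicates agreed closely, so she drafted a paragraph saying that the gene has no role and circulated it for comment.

The draft assumes that the gene was still silenced during the response. A stimulus can partly or fully restore an shRNA target within 24 hours, leaving two nearly equivalent lines. Close replicates cannot reveal this. Neither can testing inducibility in controls, where the transcript may not move at all. The essential addition is a measurement of the target in the stimulated samples at harvest.

1. Collect control and knockdown cells after both mock treatment and stimulation. Assay target, interferon and reference transcripts in the same RNA.
2. Subtract reference Cq from target Cq to get ΔCq. For each treatment, calculate the remaining fraction, R = 2^−(ΔCq_knockdown − ΔCq_control). A rise from 0.2 to 0.9 would mean that 80% silencing had dwindled to 10%.
3. Test the shRNA-by-stimulus interaction on ΔCq for the target and for interferon. Plot all four groups against mock-treated controls to show which line shifted.
4. If R nears 1 after stimulation, call the null inconclusive. Track target mRNA and protein across times and doses, looking for lasting depletion with a measurable, unsaturated response.
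5. Confirm with a knockout or acute inhibitor, since neither relies on RNA interference. Also overexpress the gene, which should blunt the response if it is a suppressor.
6. Use cGAMP or STING knockout before crediting STING, particularly if the DNA was poly(dA:dT), which can also activate RIG-I.

Should the protein stay depleted throughout, rebound is not the explanation. She should then consider saturation, bypass, redundancy or a real absence of effect.

The evidence for rebound is narrow and confined to mRNA, and it has not been proven to weaken a phenotype. She should check without presuming it. Even a clear recovery would not establish interferon feedback, because impaired silencing or transfection effects could also account for it.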